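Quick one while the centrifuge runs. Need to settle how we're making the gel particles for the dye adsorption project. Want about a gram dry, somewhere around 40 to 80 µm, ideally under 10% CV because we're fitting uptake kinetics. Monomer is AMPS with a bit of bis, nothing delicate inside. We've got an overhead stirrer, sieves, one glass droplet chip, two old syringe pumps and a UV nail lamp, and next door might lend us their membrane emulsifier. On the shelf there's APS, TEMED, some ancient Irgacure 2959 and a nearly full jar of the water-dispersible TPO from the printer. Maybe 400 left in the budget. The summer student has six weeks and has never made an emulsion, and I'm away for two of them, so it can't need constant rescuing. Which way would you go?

I'd use stirred inverse suspension polymerisation and sieve it. The chip gives tighter sizes but needs days of supervision.

Start with 10 g AMPS, neutralised, 2–3 mol% bis and 100 mg APS in 35 mL total. Disperse in 200 mL mineral oil with 2% Span 80 at 400–600 rpm, purge with nitrogen, add 0.3 mL TEMED and stir for three hours. Wash with heptane, ethanol and water.

Wet sieve in your adsorption buffer, since swelling depends strongly on salt, then desalt and dry. A 53–63 µm cut should get near 10% CV, but expect to pool batches. Spend the money on oil, surfactant and any missing sieves, and run the first batch together. Borrow the membrane emulsifier if yields are still poor after week two.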